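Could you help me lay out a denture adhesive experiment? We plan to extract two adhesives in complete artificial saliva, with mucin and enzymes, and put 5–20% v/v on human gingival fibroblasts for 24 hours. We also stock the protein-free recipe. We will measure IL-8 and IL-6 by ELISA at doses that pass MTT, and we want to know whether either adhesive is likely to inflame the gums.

Each ELISA value will reflect the cells' response to both adhesive and saliva. Complete saliva itself raises IL-8 and IL-6 in gingival fibroblasts, so a comparison with medium could condemn a harmless adhesive.

Changing bottles is no guarantee. In primary oral epithelial monolayers in EpiLife, 5–20% protein-free saliva drives a graded IL-8 increase of up to about 15-fold while MTT stays normal. That large effect is established only there, but your fibroblasts need checking too.

1. Test both recipes without adhesive at 5, 10, 15 and 20% against medium, reading both cytokines and MTT.
2. Add a known inducer with and without saliva to confirm that a response remains detectable.
3. If an epithelial surface suits your question, use 3D EpiOral, where neither recipe consistently raises IL-8. Begin with ORL-200 and protein-free saliva at 20–100% apically, alongside buffer and air controls.
4. Choose the combination of model, recipe and percentage with the smallest blank effects and a working inducer.

Then keep total saliva equal at every dose, report the blank's effect, and judge each adhesive against that blank.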